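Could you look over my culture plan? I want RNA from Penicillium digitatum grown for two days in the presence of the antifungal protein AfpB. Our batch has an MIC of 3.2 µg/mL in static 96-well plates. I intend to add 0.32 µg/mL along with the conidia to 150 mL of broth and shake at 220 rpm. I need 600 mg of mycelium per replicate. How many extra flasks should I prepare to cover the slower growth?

Titrate the protein in those exact flask conditions before counting flasks. In vigorously shaken cultures dosed at inoculation, roughly MIC/60 can stop growth, and half that dose can cost about 95% of the biomass. Your MIC/10 could leave every flask empty.

Try twofold steps from 0.2 down to about 0.003 µg/mL, with an untreated control, extending the range until growth is partial. Choose a reproducibly inhibitory dose, divide 600 mg by its yield per flask, and round up. If you only need the acute response, briefly treat pregrown mycelium instead.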